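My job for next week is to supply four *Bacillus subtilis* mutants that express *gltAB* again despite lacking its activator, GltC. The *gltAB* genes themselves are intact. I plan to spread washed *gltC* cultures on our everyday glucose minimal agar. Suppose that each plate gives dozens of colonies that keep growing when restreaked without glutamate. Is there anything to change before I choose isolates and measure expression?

I would rethink the agar if *gltAB* itself were deleted and I were facing blank plates. That strain gives no suppressors from about 10⁷ cells at the usual ammonium level, and raising ammonium and adding urea uncovers them. Here, though, the everyday plates would already be giving me dozens of true suppressors, and I need only four. I am drawing no conclusion from an absence of colonies. I'll keep the recipe, purify one colony from each of four independent cultures, and measure their *gltAB* expression.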